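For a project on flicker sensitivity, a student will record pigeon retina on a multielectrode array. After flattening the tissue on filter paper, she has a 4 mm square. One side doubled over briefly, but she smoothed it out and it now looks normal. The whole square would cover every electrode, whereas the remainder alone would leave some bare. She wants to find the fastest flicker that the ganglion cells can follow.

**1. Should she mount the whole square?**

No, she should trim it. In bird retina, slight mechanical injury can start spreading depression, a depolarising wave that moves a few millimetres each minute. Corners tend to provoke it, and the side that doubled over may be injured despite its appearance. A single wave could suppress responses on all her electrodes, which costs far more than leaving a few uncovered.

**2. What exactly should she cut?**

She should use only the part that always lay flat, aiming for 2–3 mm across and settling for less if needed. Before transfer, she should trim each corner into a smooth curve. A drawing should record orientation, with no notch or relief slit.

**3. How sure can she be that this will help?**

The advice comes from handling young chick retina, without a controlled comparison of shapes, so its value in pigeons is a reasonable inference. She should watch for milkiness sweeping across the tissue and repeat a standard flash between flicker runs. Otherwise she might mistake suppression for an inability to follow fast flicker.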